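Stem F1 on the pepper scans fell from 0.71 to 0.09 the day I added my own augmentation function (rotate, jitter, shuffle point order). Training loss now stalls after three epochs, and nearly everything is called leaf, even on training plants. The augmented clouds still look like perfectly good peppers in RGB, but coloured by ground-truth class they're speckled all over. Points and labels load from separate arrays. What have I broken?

Your shuffle is almost certainly reordering the points without reordering the labels. Colour travels with the coordinates, so the plant still looks right, but each point now carries another point's class. That produces the speckle, and the best the network can do with random targets is predict the commonest class, leaf.

Generate one permutation per cloud and apply it to both arrays: `idx = np.random.permutation(len(points))`, then `points, labels = points[idx], labels[idx]`. Use that same index for normals, instance IDs and anything else stored per point. Two separate shuffle calls give two different orders. Also watch for `np.random.shuffle`, which works in place and can corrupt a cached dataset, so copy the arrays on entering the function and regenerate any files saved since the change.

To confirm, run one plant through with only the shuffle disabled and colour it by class. You should see solid stems and leaves, and they should stay solid with the corrected shuffle switched on. If the speckle remains, view the labels straight after loading and after each step, looking for any subsampling or sorting applied to only one array.

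Before a full run, check that the network can fit two plants almost perfectly. Then retrain from scratch or from a checkpoint predating the bug, and expect stem F1 to return to around 0.71. If it falls well short with clean labels, add rotation and jitter back one at a time. Rotate about the vertical axis, rotate any normals too, and jitter only the coordinates, checking whether your units are metres or millimetres. Choose the amount by validation stem F1, since useful jitter can exceed a stem's width.

A useful permanent test is to pass the original row numbers through as dummy labels, with rotation and jitter at zero, and assert that each output point equals the original point its label names.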